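Today's reading keeps returning to one idea: "inactive" often means less active, and the difference can be large in practice.

I would have expected a methyl group on one DNA strand to stop the methylation-sensitive enzyme Eco72I. Given all night, though, it cuts a good share of such sites, whichever strand is marked. The reason isn't known.

I would also have trusted uninduced plant cells as a negative control for an inducible auxin-making gene. Yet the trickle of hormone made without inducer can already encourage callus. The mechanisms differ, but neither baseline is really zero.

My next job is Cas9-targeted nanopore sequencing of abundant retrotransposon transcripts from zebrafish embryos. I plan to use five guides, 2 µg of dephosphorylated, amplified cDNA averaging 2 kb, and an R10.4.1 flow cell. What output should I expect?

My assumed zero is the dephosphorylated background, and its 3 pmol of ends could magnify a remainder as long digestion or hormone sensitivity does. I suspect a poor yield, which I could mistake for weak expression.

On R9.4.1, phosphatase alone fails to inactivate cDNA: over half the pores show adapter, probably through ligation to 3′ hydroxyls. Blocking these nearly removes the problem, and digesting Cas9 gives about fourfold more data. My chemistry is untested, so I'll prepare two libraries, pretreating one with 20 U terminal transferase, 0.1 mM ddGTP and cobalt for two hours at 37 °C. Both will get thermolabile protease after cutting. If blocking lowers adapter occupancy in the first 30 minutes, I'll keep it.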